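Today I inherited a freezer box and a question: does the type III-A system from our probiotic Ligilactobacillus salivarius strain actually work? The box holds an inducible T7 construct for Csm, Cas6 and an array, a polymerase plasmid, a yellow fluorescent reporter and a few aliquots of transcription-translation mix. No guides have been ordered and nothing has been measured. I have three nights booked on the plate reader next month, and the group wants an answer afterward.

The biggest decision is when the reporter goes in. With so many subunits to assemble, I am tempted to give Csm a few hours alone. That would help if this were Cascade. With Csm it can remove the very repression I am looking for, and I could spend all my mix on false negatives. I don't know why it happens, but I can avoid the risk by starting all the plasmids together.

Next comes the guide order. I want several complementary to the early part of the reporter mRNA, because failure at a late site could tell me little about the complex. I'll reject sites whose flanks pair with the repeat-derived tag, as that prevents Cas10 activation. These preferences are tentative, which is another reason to order several. I also need a nontargeting guide and a template-strand guide for RNA specificity.

Each night I'll make fresh 12 µL reactions with 1 nM Csm construct, 0.5 nM reporter, 0.2 nM polymerase plasmid and 0.5 mM IPTG. Each supplies two 5 µL wells, which go straight into the reader for 16 hours at 29°C. Mix alone will be my blank.

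After averaging the paired wells, I'll work out (targeting − blank)/(nontargeting − blank) at the endpoint. Three nights give me three independent values per condition for Welch's t-test. I expect the template-strand guide to land around one.

If nothing drops, I'll report it as inconclusive and try other early sites. A mature crRNA would bypass Cas6, though I can't assume it will help. The timing evidence is narrow, so a shorter head start or replenished mix might behave differently. I would switch only after comparing schedules with a working guide, each against its own nontargeting reaction.

If fluorescence does drop, I can claim cell-free repression. Whether it comes from RNA or DNA cleavage, and whether it happens in our strain, will need other experiments.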